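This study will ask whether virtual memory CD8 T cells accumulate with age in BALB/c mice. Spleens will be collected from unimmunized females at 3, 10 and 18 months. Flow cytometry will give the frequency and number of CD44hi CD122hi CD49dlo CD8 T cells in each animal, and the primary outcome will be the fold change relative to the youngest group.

In C57BL/6 spleens, this gate contains Ly49+ cells that age differently from the rest and can distort the trend. The effect is not established in BALB/c, and laboratories' findings vary, so we will first stain a few mice per age with anti-Ly49C/F/I/H. We will calculate each fold change from the full gate and again from gate frequency × (1 − f), where f is that animal's Ly49+ share. If the estimates agree, we will retain the full gate. If they differ materially, we will report both fractions and their sum at every age.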